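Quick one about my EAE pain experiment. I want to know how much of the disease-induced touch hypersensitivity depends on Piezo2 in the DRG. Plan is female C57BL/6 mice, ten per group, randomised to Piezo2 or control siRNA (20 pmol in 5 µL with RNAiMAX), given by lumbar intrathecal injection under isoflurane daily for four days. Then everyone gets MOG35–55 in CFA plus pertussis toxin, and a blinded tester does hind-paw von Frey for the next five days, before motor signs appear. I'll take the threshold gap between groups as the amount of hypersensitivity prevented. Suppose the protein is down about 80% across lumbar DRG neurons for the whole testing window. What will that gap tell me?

Let's imagine we get a big, clean gap, with knockdown confirmed and the control siRNA behaving, and still draw the wrong conclusion. Working backwards, we assumed that the groups would have had equal thresholds without disease. Nothing in the design checks that, because every mouse is immunised.

Piezo2 is the main transducer for ordinary light touch, including the response to fine von Frey filaments. An 80% loss across lumbar DRG neurons will probably raise thresholds in healthy mice too, and that shift could rival the disease effect. With invented numbers, suppose controls fall from 1.0 to 0.4 g, while knockdown mice fall from 2.0 to 0.8 g. We would report 0.4 g of protection, although both groups lost 60% of their threshold.

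We also have to ask what causes the fall. CFA and pertussis toxin can sensitise mice without MOG, and in the first five days they could account for much of it.

So the gap will mix reduced normal touch sensitivity with any real protection, and will probably overstate the hypersensitivity prevented. We should measure baselines before siRNA and again just before immunisation, then run both siRNAs in unimmunised, adjuvant-plus-toxin and full EAE groups. Our answer is how much knockdown shrinks the immunisation-induced fall in log threshold, with the adjuvant comparison isolating the MOG-specific part. We also need filaments strong enough that knockdown mice don't sit at the cutoff.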